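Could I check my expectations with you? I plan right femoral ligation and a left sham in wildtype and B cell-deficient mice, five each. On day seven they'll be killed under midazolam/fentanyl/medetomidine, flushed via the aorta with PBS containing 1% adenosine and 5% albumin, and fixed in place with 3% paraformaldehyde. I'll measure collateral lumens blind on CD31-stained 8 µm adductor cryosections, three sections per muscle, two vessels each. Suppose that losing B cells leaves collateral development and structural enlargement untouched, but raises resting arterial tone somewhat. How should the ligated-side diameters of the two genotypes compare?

A fixed artery records both its structural size and how contracted it was when the fixative arrived. Higher tone in the B cell-deficient mice could therefore narrow their lumens and imitate poor collateral growth. Medetomidine, an alpha-2 agonist, could add some constriction of its own.

For this to matter, the tone difference would have to survive the flush. However, 1% adenosine is roughly 37 mM, far above the concentrations needed to relax skeletal muscle arteries, and aortic delivery carries it directly through the collaterals, which are the open route around the ligature. The flush also washes out circulating constrictors, and fixation follows in place while the vessels are relaxed. A modest increase in resting tone should be essentially abolished, leaving any residue small beside the variation between animals.

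Relaxed diameter also depends on perfusion pressure, and fixation and freezing cause some distortion. These affect absolute values, but with the same handling and equivalent wall structure, they have no reason to favour either genotype.

The ligated-side diameters should therefore be about the same in both genotypes, within sampling scatter, and both should exceed their sham-side values. The preparation measures dilated, structural calibre, so the higher resting tone should not appear as impaired growth.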